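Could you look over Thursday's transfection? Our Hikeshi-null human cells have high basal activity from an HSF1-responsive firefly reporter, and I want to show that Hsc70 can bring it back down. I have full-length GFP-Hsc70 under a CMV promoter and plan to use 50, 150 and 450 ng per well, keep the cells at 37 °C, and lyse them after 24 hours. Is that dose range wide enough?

Change the construct first, because this one will probably make your wells brighter. Overexpression does not replace Hikeshi. The chaperone accumulates in the cytoplasm, away from nuclear HSF1, where it may keep luciferase active longer. Add a classical nuclear localization signal and titrate that version, with your present construct and an export-tagged one as controls. Image all three, and claim repression only if HSPA1A mRNA falls along with the light. The predicted rise rests on one cell type and its cause is unproven, so also test each dose against constitutively expressed firefly luciferase.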